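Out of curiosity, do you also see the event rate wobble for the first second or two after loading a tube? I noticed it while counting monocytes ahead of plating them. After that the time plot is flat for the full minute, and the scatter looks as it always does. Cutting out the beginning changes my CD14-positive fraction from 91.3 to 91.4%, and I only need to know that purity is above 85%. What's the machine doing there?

That wobble is normal, and it's just the fluidics settling. When you load a tube, the instrument has to pressurise it or start its sample pump, and many machines give a brief boost to carry the sample to the flow cell. The event rate overshoots or dips while your cells displace the fluid in the line and the sample stream settles to its steady width.

A flat time plot afterwards with normal scatter means the run was fine, and at 91.3% or 91.4% you're comfortably above your cutoff, so go ahead and plate. For a tidier trace next time, let the tube run for about five seconds before recording.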